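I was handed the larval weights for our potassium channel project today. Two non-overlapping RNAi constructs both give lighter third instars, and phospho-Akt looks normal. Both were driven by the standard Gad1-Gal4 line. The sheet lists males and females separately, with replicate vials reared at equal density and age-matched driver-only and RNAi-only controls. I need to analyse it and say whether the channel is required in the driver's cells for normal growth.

Two crosses agree on size, so I should ask whether they could be acting through different neurons. That becomes a problem when VGAT-Gal4 and Gad1-Gal4 are treated as interchangeable. Their larval patterns differ, neither is wholly GABA-positive, and VGAT-Gal4 takes in the insulin-producing cells, which regulate growth. With that driver I would need to test those cells directly and shield them with Gal80, however normal the phospho-Akt looked.

Here, though, both crosses use Gad1-Gal4, which does not label the larval insulin-producing cells. There is nothing to subtract. What differs between the crosses is the hairpin, so their agreement has its ordinary meaning: an off-target effect is unlikely.

I will go ahead with the usual analysis. Within each sex, I will compare each knockdown with both of its parental controls, treat vials as the replicates, and report the mass differences with confidence intervals. If both hairpins hold up, I will write that the channel is required in Gad1-Gal4-expressing cells for normal larval growth. That answers the question without further crosses.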